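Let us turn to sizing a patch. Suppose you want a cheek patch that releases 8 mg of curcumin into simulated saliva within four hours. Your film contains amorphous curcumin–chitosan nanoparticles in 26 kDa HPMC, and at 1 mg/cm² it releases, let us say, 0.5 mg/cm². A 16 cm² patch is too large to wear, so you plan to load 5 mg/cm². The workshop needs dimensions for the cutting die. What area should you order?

Notice that the release figure comes from one-fifth of the intended loading, and that the cargo is a poorly soluble drug in amorphous nanoparticles, held in HPMC. Proportional scaling gives 2.5 mg/cm² and a die of 3.2 cm². A cautious person might say that, at worst, the film will still release 0.5 mg/cm².

Both would be wrong. At 5 mg/cm², release from this formulation collapses to a few percent of the dose, which is less mass than the weaker film gives. Entrapment, weight and thickness will not warn you. Perhaps the drug precipitates inside the gel, or perhaps it precipitates in the medium and is filtered out. The cause has not been established.

So first, change the matrix. Replacing glycerol with propylene glycol does not restore release, and a little polyvinyl alcohol or alginate helps only at low loading. Hydroxypropyl starch does work for these particles. In place of 5% w/v HPMC, use 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol. Cast at a liquid height of 4 mm and dry at 60 °C for 3 hours. Expect most of the dose to come out within four hours.

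Second, measure that film at 5 mg/cm² beside a low-loading control, recording both mass and percentage released.

Third, divide the required mass by the mass released per square centimetre at the target loading. If your measurement were 4 mg/cm², you would need 8 ÷ 4 = 2 cm².

Fourth, check the cut pieces. The starch film is thicker, narrowly misses the content uniformity limit and shows some crystallization in accelerated storage, so wearability, dose variation and shelf life need attention.

Order the die only when you have that measured release, and calculate its area from the film you will actually make.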